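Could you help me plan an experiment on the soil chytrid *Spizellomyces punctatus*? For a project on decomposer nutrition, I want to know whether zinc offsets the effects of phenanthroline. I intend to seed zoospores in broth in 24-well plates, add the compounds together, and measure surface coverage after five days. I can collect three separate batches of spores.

Plan a second reading after the chelator has been removed. In one strain of *Batrachochytrium salamandrivorans*, zinc gives no detectable rescue during five days in 20 µM phenanthroline but partly restores subsequent growth. Your endpoint would miss such a benefit. It is absent in *B. dendrobatidis* at 20 and 100 µM, so your species needs its own test.

For each batch, prepare solvent, zinc, chelator and zinc-plus-chelator wells. Start with 100 µM ZnCl₂, checking tolerance in the zinc-only wells, and try phenanthroline at 4, 20 and 100 µM.

Image on day 5, then give every well the same change to 1 mL of plain medium, however inactive it looks. Image again to confirm that spores remain. On day 9, repeat with unchanged settings, making sure you are measuring sporangia rather than precipitate.

Compare zinc-plus-chelator with chelator alone on both days, accounting for batch and multiple comparisons. Raise the chelator dose if both recover equally, and lower it if neither does. Report improved recovery if zinc pulls ahead afterwards. If no gap ever appears, report no detectable benefit under those conditions.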